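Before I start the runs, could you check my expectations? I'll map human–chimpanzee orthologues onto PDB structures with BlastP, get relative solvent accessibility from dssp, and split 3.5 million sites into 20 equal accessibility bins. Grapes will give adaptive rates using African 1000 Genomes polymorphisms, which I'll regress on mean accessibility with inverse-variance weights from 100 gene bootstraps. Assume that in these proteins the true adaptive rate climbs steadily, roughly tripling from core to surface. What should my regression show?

A misleading slope with tight bootstrap intervals would require a bias shared across genes. The main candidate is population contraction. Human polymorphism reflects a smaller population than the ancestral one, so Grapes can overpredict nonadaptive divergence and underestimate adaptation, especially at the weakly constrained surface. As a rough illustration, a twofold size mismatch with a gamma shape of 0.2 inflates the nonadaptive rate by 15%. If that rate rises from 0.1 to 0.3 across bins, about 0.03 is lost from the adaptive gradient. A true rise from 0.05 to 0.15 would remain clear. Erasing it would take a much larger mismatch or much rarer adaptation.

Accessibility errors would also escape the bootstrap. Homologous structures and subunit interfaces misplace some residues, but this mostly blurs bins. Burial is well conserved among close homologues, so reversal is implausible.

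Weighting could favour buried bins, where estimates may be more precise, but positive weights cannot reverse a steadily rising trend. Each bin holds about 175,000 sites, which should supply roughly hundreds of substitutions, leaving visible scatter but adequate information across 20 bins.

The regression should therefore show a clear positive relationship between adaptive rate, expressed as ωa, and mean accessibility, probably with a somewhat shallower slope and lower intercept than the truth. The fitted surface-to-core ratio need not be exactly three, because it is sensitive to small shifts in the low core estimate.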